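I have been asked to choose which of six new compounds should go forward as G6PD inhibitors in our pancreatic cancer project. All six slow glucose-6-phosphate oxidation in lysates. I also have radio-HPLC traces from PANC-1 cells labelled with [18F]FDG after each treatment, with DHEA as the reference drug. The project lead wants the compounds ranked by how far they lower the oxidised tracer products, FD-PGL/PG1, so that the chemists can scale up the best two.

That ranking assumes that a working inhibitor shrinks the peak, and I could discard a good compound by trusting it. DHEA and G6PDi-1 can raise both FD-PGL/PG1 and tracer uptake, even where G6PD knockdown lowers the metabolite and knockdown of hexose-6-phosphate dehydrogenase (H6PD) barely moves it. Our glucose-6-phosphate results therefore cannot tell me which direction counts as success. A drug might act differently with the fluorinated substrate, increase its supply or slow product removal.

Above all, I need to know which enzyme the peak depends on. I will knock down G6PD and H6PD separately, immunoblot both to choose the labelling time, probably about 72 hours, and credit an enzyme only if losing it lowers the peak. Agreement between drugs won't do, since they could all oppose the knockdown.

Meanwhile, I will assay lysates with glucose-6-phosphate and FDG-6-phosphate separately, with and without each compound, starting at 30 mM substrate and 0.6 mM NADP+ and reading at 340 nm. A flat baseline with FDG-6-phosphate won't exclude G6PD in living cells.

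For the cell comparison, I will include both DHEA and G6PDi-1, adding drugs an hour before tracer. All cultures get an hour of labelling in 1 g/L glucose, followed by extraction in cold 3:1 methanol and buffered saline. I will run strong anion-exchange radio-HPLC with a phosphate gradient against enzymatically prepared standards, pooling lactone and acid because the lactone hydrolyses spontaneously.

Counting peaks at least five times background, I will divide each area by their sum, then multiply by uptake per cell to estimate amounts. If FDG-1-phosphate rises too, I will suspect broader metabolic changes.

The evidence for this reversal is thin, unconfirmed in animals and mixed between labs, so I must establish the direction for each compound in PANC-1. Until then, I won't reject any for enlarging the peak.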